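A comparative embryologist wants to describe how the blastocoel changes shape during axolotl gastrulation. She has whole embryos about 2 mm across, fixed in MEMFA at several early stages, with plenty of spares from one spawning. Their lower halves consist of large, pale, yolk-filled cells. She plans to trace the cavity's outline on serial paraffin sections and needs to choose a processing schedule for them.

A section holds together where wax supports it. Wax mixes with xylene but poorly with alcohol, so alcohol must replace water, and xylene must then replace alcohol, all the way to the centre.

Diffusive exchange takes a time of roughly t ≈ L²/D, where L is the radius and D is the effective diffusion coefficient. Choosing a short clearing step from size alone assumes that D resembles that of ordinary tissue. If packed yolk lowers D, alcohol remains, wax is excluded, and the core crumbles. That damage is easily blamed on xylene brittleness, prompting a change in the wrong direction.

This mechanism is untested and supplies no exact time. The working figure comes from qualitative experience with early Xenopus embryos, which reportedly section better after overnight clearing.

She should thus start with 70% ethanol for 24 hours, absolute ethanol and absolute isopropanol for one hour each, **pure xylene for 12–16 hours**, and paraffin at 65°C for one hour.

Applying this to larger axolotl embryos is an extrapolation. She should divide her spares, vary only the xylene time, and compare the proportion of undamaged sections from each embryo.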